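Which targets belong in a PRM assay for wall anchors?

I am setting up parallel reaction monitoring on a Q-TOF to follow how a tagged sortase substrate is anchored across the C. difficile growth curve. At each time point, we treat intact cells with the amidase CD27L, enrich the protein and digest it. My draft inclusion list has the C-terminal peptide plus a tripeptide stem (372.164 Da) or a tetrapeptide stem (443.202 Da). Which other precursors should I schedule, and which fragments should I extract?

Add stems that begin at D-Glu, and extract fragments that reveal where the alanine sits. CD27L's annotation does not reliably predict what comes off intact cells, and the released stems can lack L-Ala. A trimmed tetrapeptide would miss your 443.202 target and land exactly on your "tripeptide" target, so you would quantify it under the wrong name.

1. Enumerate stems with and without position 1. The usual order is L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, with Gly occasionally fourth. Include dimers trimmed on one or both stems.

2. Calculate precursors from the peptide ending at the sorting-motif threonine. Each Ala adds 71.0371 Da, Glu 129.0426, mDAP 172.0848 and Gly 57.0215. Prioritize +372.164 (positions 2–4), +301.127 (positions 2–3), +358.149 (positions 2–4 with Gly) and +673.292 (the first two cross-linked). Convert these to m/z for your charge states.

3. Establish the order before quantifying. Glu is N-terminal if you see a 129.043 Da loss with Ala retained and y ions shifted by 243.122. An 89.048 Da loss marks C-terminal Ala. Also extract the 71.037 and 200.080 Da losses expected of a true tripeptide. Accept an assignment only when several ions agree and the protein's own residues cannot account for them.

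4. Extract threonine-containing y ions carrying just 172.085 Da to verify attachment through mDAP. For the 673.292 dimer, C-terminal loss of its sole Ala supports a 3→3 link.

5. Overlay related traces, allowing for coelution. Alanine-free forms back up trimming. A species roughly 18 Da heavier that easily drops that mass may be a water adduct.

Pending fragment data, provisionally name +372.164 as positions 2–4, with stereochemistry inferred from known wall chemistry. Evidence for trimming is narrow and may not cover your protein or strain, so keep your untrimmed targets. Whether CD27L or a cellular enzyme makes the cut is unresolved, and digesting purified, enzyme-free walls would test it.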